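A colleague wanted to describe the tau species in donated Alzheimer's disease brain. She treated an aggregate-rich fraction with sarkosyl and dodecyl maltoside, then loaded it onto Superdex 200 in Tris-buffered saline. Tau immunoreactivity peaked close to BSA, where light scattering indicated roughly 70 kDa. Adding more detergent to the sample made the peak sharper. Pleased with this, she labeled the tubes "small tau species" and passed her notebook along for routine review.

The label is premature, because this peak lies where the micelles should elute. Detergent-treated rodent prions can appear there despite being far larger, apparently because they adsorb to the matrix until trailing micelles release them. Extra detergent can sharpen that misleading peak. Protease-resistant prions from late disease mostly sediment at hundreds of kilodaltons to megadaltons, although small oligomers can predominate early or after in vitro amplification. Findings are mixed across labs, and tau needs its own testing.

The essential experiment takes the column out of the measurement. She should run the load and the peak on sucrose or iodixanol velocity gradients beside tau monomer and size standards, including a gradient with detergent. Sample density must match the gradient top so that particles cannot concentrate and reaggregate at an interface. Truly small species will stay near the top.

Five further steps complete the work.

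1. She should assay fractions from before the void until well after the micelles, labeling them only by volume.
2. She should inject detergent alone at the sample's concentration. If the scattering peak reappears, its mass cannot be assigned to tau.
3. She should rerun with both detergents in the buffer. A shift toward the void suggests adsorption and need not mean reassembly.
4. She should measure tau before and after 300 kDa ultrafiltration. Heavy loss supports large particles, though membrane binding could also explain it.
5. For an approximate mass, she should spin tau and standards without a gradient at several forces for a fixed time. After finding the force giving each a top-to-bottom supernatant concentration ratio of 0.5, she can fit log mass against log force for the standards and extrapolate. Elongation and bound lipid probably bias this low.

If the methods conflict, she should report the sedimentation bound with tissue source, stage and standards. If elution is unaffected by buffer detergent and matches sedimentation, her calibration stands. Meanwhile, the notebook should read "size undetermined".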